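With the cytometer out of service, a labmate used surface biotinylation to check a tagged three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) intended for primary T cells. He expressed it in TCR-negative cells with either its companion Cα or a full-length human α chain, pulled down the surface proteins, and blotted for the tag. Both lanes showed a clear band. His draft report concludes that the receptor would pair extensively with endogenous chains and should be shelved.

Almost any α chain lacking another partner will bring a three-domain scTCR to the surface, so this band cannot justify shelving it. Repeat the blot with a nonparental full-length β competing for α. Then include Cα as well, switching to cognate multimer staining because the tag cannot distinguish partners. Alongside the original, test a CDR3α point mutant that expresses with Cα but cannot bind. If intact parental α restores its binding, Vα has been replaced. Only mispairing that persists against β and Cα should count toward rejection.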